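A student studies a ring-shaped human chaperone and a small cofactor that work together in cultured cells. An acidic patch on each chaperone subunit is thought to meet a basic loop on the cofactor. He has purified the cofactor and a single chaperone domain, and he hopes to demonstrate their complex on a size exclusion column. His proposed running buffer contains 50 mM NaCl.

What should he change? He should dialyze, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, solubility permitting. Charge screening plus dilution can break such complexes even at 10 mM. That boundary is thinly documented, so he should test upward afterward.

What if the free cofactor peak disappears? It may have adsorbed, which is an acceptable cost but no proof of binding. He needs co-elution on SDS-PAGE, with each protein alone as a control.

How should he check a positive? Low salt fosters artifacts, so he should seek the complex without resin, using native mass spectrometry at roughly 5 mM ammonium acetate.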